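To compare how quickly lung cell lines transport nanoparticles, people deposit equal doses on top and sample underneath. I've been reading that each line builds its own depth of surface liquid. A deeper layer possibly delays the particles, so the cells get blamed for what may be a longer trip.

My other reading was on finding excitatory synapses from spike recordings. Information scores rise when one neuron predicts another's firing, but also when it predicts silence. Many top-ranked pairs are therefore unconnected, and checking the sign of the correlation helps remove them. In both fields, something besides the target property may help decide who comes first.

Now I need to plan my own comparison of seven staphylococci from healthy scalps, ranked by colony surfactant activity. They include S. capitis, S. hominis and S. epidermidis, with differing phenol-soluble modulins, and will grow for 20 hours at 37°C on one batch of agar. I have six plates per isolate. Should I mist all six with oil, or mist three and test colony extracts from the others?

With misting alone, unlike molecules would all have to cross a distance before being counted. Wherever that is so, easy passage can be mistaken for better performance. My agar resembles the liquid layer, except that the route is identical and the travellers differ, so standardising plates won't help. And like the information score, a halo doesn't say which of two things made it large. Six plates could just make me more confident in a winner that is merely mobile.

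I'll split them. The staphylococcus with the most active extract can have a smaller halo, apparently because poorly soluble modulins don't get far, though how often this happens is unknown. Each of three independent cultures gets two plates. I'll mist one, and vortex the other's colony in 500 µL of water for ten seconds. After a minute on Parafilm, I'll measure 20 µL drops against water and 1% SDS. Water may miss very hydrophobic peptides, so I'll label that ranking recoverable activity, and report it beside the halo ranking without averaging them.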